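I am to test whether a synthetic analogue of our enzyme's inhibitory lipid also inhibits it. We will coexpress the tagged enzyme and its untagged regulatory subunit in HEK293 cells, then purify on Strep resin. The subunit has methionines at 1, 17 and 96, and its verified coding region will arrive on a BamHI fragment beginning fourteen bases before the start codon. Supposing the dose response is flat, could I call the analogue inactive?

The coding region is verified, but it travels with sequence that nobody chose, and I collect its product by holding on to something else. Bases ahead of a gene can change which protein gets made, probably by shifting initiation downstream. Anything that still binds the partner then passes through purification, complete or not.

Here the fourteen bases are the passengers, and methionine 17 offers another start. A subunit missing sixteen residues could assemble well yet fail to inhibit the enzyme, so I would discard an analogue that works. Many leaders are harmless and the evidence is thin, but a flat curve alone couldn't clear this one.

A short cloning remnant can make an apparently truncated, unregulating subunit the main product of a correct gene. I'll therefore amplify with a forward primer containing only a clamp, the site, a Kozak element and the native coding start, leaving residue two alone. I'll also build a control starting at methionine 17 and sequence both from promoter to downstream junction. On a gel resolving 1–2 kDa, my subunit should give one band about 1.8 kDa above the control. Then I'll titrate the natural lipid and the analogue against enzyme alone and both complexes. I'll call the analogue inactive only if it fails on a full-length complex that the natural lipid inhibits.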